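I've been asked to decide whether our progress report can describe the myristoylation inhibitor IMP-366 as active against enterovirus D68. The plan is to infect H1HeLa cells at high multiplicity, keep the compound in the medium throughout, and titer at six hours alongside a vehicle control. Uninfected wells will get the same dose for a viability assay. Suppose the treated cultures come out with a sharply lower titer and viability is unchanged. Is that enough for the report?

I should report antiviral activity from the continuous treatment and keep the design as it is.

The case in which I would want a second schedule is a negative one. With this virus in these cells, 20 mM ammonium chloride present from the end of adsorption leaves the final yield normal, although the same dose first added at three hours, during exponential growth, sharply lowers titer. So if a drug left on all the way through gave me a normal yield, I would add it midway through the rise in parallel cultures before saying that it couldn't lower yield.

Here, though, the titer would already be down. An extra addition time guards against overlooking inhibition, and I would be looking straight at the inhibition. Unchanged viability also argues against the drop simply reflecting dying cells. Nobody is asking me to say when in the cycle the compound acts.

I'll give the dose, the exposure period, the titer relative to vehicle and the viability result, and write that IMP-366 inhibits enterovirus D68 under these conditions.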